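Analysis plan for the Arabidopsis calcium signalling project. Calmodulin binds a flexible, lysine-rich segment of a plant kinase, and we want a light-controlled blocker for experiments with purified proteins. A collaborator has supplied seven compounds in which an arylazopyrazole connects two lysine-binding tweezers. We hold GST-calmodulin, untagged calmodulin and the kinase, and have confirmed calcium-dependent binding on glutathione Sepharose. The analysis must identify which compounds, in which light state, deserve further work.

The usual first choice would be to add each compound to the existing pull-down and compare kinase bands. However, divalent photoswitchable tweezers can bind glutathione Sepharose. Depleted compound or resin-tethered kinase would disguise inhibition, handing first place to whichever compound avoids the beads. Our primary readout will therefore be fluorescence anisotropy in solution.

1. We will obtain a Cy5-labelled peptide spanning the segment and use it at 50 nM in a calcium-containing HEPES buffer.

2. We will titrate untagged calmodulin to saturation with solvent alone to establish the reference KD.

3. We will irradiate compounds at 520 nm for E or 365 nm for Z, then preincubate each with fresh peptide. All will share one soluble concentration, initially 20 µM. Calmodulin must come afterwards, since a tight complex may resist displacement. Order would be irrelevant at true equilibrium, so we will fix timings and watch for drift.

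4. We will titrate calmodulin from stocks containing the same peptide and compound concentrations as the sample.

5. We will fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F is total peptide, x is total calmodulin, and r0 and rmax are the starting and saturating anisotropies.

6. We will rank by apparent KD over reference KD, keeping the largest reproducible shift and dropping compounds indistinguishable from solvent. These are not IC50 or Ki values. Unsaturated titrations will be extended, and unresolved candidates tied, regardless of R².

7. We will record total intensity, run free-dye controls and check for aggregation. Quenching alone will not count as competition.

The approach rests on limited evidence from another protein pair, and a peptide may miss whole-protein isomer effects. We will seek confirmation by full-length pull-down only for compounds that neither colour bait-free beads nor increase kinase retention on them. We will make no claims about existing complexes or living cells.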